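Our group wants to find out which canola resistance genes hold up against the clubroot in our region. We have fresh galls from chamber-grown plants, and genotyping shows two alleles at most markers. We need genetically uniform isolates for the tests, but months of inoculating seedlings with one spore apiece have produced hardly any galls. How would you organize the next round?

Switch to one spore-filled host cell per pot. Its thousands of spores infect far more reliably than a lone spore, yet usually yield a nearly pure isolate, probably because one genotype dominates the cell. Digest mature galls with cellulase and pectolyase, pick intact single cells, and rinse each until no free spores remain. Break each open by gentle vortexing with beads, then inoculate susceptible seedlings. Some isolates can stay mixed, so sequence each one, accepting about 1% or fewer mixed SNP calls. Test several verified isolates per gall, because their races can differ.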